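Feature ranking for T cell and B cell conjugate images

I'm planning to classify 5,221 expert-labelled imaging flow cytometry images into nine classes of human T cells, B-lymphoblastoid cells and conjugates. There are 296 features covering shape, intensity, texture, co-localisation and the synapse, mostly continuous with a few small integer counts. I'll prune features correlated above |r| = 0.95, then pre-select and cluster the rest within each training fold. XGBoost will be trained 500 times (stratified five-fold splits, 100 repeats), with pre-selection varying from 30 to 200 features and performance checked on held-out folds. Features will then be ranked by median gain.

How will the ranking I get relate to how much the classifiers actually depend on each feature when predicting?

Let's put the two quantities side by side. Gain records how much a feature's splits improve the training objective, while dependence is how much predictions suffer when we scramble that feature. They are linked because those same splits make the predictions, so we need a specific reason for them to come apart.

One candidate is that gain favours features with many possible cut points, which get more chances to fit noise. That matters most when feature types are very mixed and the signal is weak. Here nearly all features are continuous and compete on similar terms, and we have 5,221 images in classes defined by visible properties. Splits separating singlets from doublets, or signalling from silent contacts, should gain far more than lucky splits on noise. The few integer counts may be slightly undervalued, but this bias is unlikely to put an irrelevant feature at the top.

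Another is redundancy, since related features can take turns receiving credit. Pruning and clustering remove much of that, although correlations below 0.95 will still shuffle neighbours. We should read a leading feature as representing its cluster, since a retrained model could often manage with a substitute.

Finally, XGBoost's default gain is an average per split, so a feature used rarely but decisively can outrank one used often. That can move individual features, but the decisive splits here are likely to be real class distinctions. Using total gain gives a closer match to overall reliance, and recording selection frequency stops a rarely selected feature from looking universally important.

So we should expect the ranking to track actual dependence reasonably well. The top features should be ones the classifiers really use, and held-out permutation or SHAP rankings should recover much the same leading group. We can report that group with confidence, while treating the exact order of close neighbours and the low-gain tail as approximate.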